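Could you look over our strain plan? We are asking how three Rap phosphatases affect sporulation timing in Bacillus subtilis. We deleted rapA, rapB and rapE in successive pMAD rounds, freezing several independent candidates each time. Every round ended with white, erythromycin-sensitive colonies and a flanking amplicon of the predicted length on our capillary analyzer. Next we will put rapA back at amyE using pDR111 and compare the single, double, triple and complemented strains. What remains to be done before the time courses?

Treat the frozen stocks as provisional until you have shown that each deleted sequence is missing from the entire genome. A round of pMAD integration and excision can leave a copy of the target at another locus, even if you began with just one. Your analyzer sizes only the product from the original site, and your plates report only vector markers. An expressed stray copy could make a phosphatase look redundant.

1. Streak several independent candidates from each round to single colonies and prepare DNA.
2. Design a primer pair wholly within each deleted segment. This is the essential addition. Exclude the arms and retained coding ends, and compare the primers against all the rap paralogs to avoid cross-amplification.
3. Run those reactions beside wild-type parental DNA and a water blank. Amplify an unrelated locus, such as gyrA, from every candidate preparation so that poor DNA cannot pass as a deletion.
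4. Require no internal peak in the candidate, a clear peak in the parent, a clean blank and a successful gyrA reaction.
5. If an internal peak appears, consider mixed culture and contamination as well as a displaced copy. Restreak and extract again. Discard any clone that stays positive, and rebuild from the last verified stage if no alternative passes.
6. Confirm each native deletion with primers beyond the homology arms, and test for pMAD backbone by PCR.
7. Reconfirm all three deletions in the triple mutant before adding rapA, since the complementing copy will give an internal product.
8. In the complemented strain, recheck the deletions and use PCR to check insert size, backbone absence and the neighboring ldh locus. Integration of pDR111 can remove about 250 base pairs there.

Start the time courses once the strains pass. The evidence for displaced copies is a brief observation that establishes neither frequency nor expression, and each internal reaction excludes only the stretch it amplifies. Even so, these PCRs cost far less than rebuilding the series later.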